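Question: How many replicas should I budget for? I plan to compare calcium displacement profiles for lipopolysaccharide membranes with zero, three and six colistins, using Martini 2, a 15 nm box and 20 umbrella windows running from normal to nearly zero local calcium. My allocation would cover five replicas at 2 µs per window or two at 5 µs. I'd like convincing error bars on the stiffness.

Best answer: You are using agreement between runs to judge a calculation that drives a material far from its resting composition. Agreement measures random scatter. If the driving reliably locks the material up, every run shares the problem, and adding runs just makes you more confident in it.

With Martini 2 lipopolysaccharide, depletion can freeze the headgroup region, including its ions and water. The more colistin is present, the less depletion it takes. All five replicas could thus show stiffness rising with loading, although the rise may come from freezing and hide an effect in the opposite direction.

Hold back most of the allocation and run one set per loading, plus an unbiased membrane without peptide. From the last microsecond of each window, make separate time-averaged lateral maps of calcium, core sugars and headgroup water. Calculate the root mean square fluctuation of each lipid A phosphate too, and plot the mean against calcium density. The onset is where that curve drops from the baseline and the maps turn from smears into spots. Compare early and late blocks to see when it develops.

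Then spend your replicas on the range that stays mobile at all three loadings, reserving some time for an atomistic check of the direction. If there is no shared range, or stiffness tracks freezing, report that the two effects can't be separated, however many replicas agree.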